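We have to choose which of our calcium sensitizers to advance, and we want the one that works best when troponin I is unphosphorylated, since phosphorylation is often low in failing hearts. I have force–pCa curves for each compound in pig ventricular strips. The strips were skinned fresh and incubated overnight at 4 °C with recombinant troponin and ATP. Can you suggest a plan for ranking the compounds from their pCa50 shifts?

Before ranking anything, check exchanged strips on a Phos-tag blot. Their troponin I may carry almost 1 mol Pi/mol, probably because tissue kinases phosphorylate the replacement protein even when chilled. That could favor the wrong compound. The evidence is modest and from rat, hence the check.

If phosphorylation is high, repeat the curves, applying lambda phosphatase after exchange and just before measurement. Use 3,000 units/mL for one hour at room temperature with 1 mM MnCl₂, without ATP or EGTA, then wash. Confirm a level below 0.1 and rank shifts from each strip's treated baseline, noting that other proteins are dephosphorylated too.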